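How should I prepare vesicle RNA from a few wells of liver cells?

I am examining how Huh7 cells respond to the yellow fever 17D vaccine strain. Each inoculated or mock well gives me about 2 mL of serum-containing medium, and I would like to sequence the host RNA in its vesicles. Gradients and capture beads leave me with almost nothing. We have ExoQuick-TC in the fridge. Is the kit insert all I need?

You need a treatment before the kit, because the polymer also collects 17D virions. Their genomes take up reads, and any host RNA they carry will pass for vesicle cargo. Filtering viral sequences afterwards solves neither problem.

The key is to heat the medium with RNase already in it. Flavivirus particles break down at a temperature that many vesicles survive. RNase alone cannot enter intact virions, and heat alone leaves some viral RNA even when plaques have disappeared.

Do the following for every well, including mocks, so that handling cannot mimic infection.

1. Centrifuge the medium at 5,000 × g for 1 hour at 4°C and keep the liquid.
2. Mix in RNase A to 1 U/mL. Leave out detergent, which would open vesicles.
3. Hold the tubes at 56°C for 1 hour.
4. Pellet denatured serum protein at 3,000 × g for 15 minutes at 4°C.
5. Transfer the supernatant and follow the ExoQuick-TC insert.
6. Drain the vesicle pellet completely and dissolve it straight into a strong denaturant to stop leftover RNase.

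Support for this is limited and comes from West Nile virus, so try it on spare 17D medium at your highest titre first. Prepare untreated, heat-only and heat-plus-RNase pellets, and run both plaque assays and viral RT-PCR. You want the untreated pellet positive in both and the fully treated one negative in both. Keep your usual containment until inactivation is confirmed.

Also look for intact vesicles of around 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Selective cargo loss is possible, so measure a few host RNAs by RT-qPCR in treated and untreated mock samples, remembering that digestion of external RNA can explain some decline. Your final product will be a mixture of vesicle types.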